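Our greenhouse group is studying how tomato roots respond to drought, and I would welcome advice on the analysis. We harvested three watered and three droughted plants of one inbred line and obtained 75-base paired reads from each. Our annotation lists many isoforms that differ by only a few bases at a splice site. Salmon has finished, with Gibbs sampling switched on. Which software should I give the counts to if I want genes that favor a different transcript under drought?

Isoforms separated by only a few bases stand out here, because most of your reads cannot distinguish them. Their estimated counts will fluctuate more than edgeR expects of ordinary counts, so sending them straight in weakens the test.

Have catchSalmon measure that uncertainty, then use `catch$counts / catch$annotation$Overdispersion` to build a DGEList with gene identifiers. In edgeR 4.6 onward, follow with filterByExpr, normLibSizes, glmQLFit and diffSplice for the drought coefficient. In topSplice, choose Simes P-values to find genes with one distinctive isoform, or F-tests for broader shifts.

With three plants per treatment, this should find far more than satuRn while holding false discoveries in check. Silence from satuRn would not mean that your roots keep the same isoforms. If you try it, supply the original estimates, since divided ones make its ordering less reliable. Division does suit limma and gene-level DEXSeq, but it will not fix DRIMSeq.

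These recommendations derive from mouse-based simulations, and reports from other labs are inconsistent. Plot biological coefficient of variation against abundance, and see whether division brings your near-identical isoforms into line.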